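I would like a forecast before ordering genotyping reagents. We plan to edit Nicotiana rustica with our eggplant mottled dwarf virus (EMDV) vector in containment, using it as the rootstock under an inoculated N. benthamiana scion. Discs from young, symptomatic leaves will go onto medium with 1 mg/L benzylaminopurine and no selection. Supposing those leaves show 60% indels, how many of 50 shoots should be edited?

Your measurement is made on all the cells, while your product comes from the few that pass a demanding growth step. Whenever the treatment also affects a cell's chance of passing, the survivors are a biased sample, and the starting percentage does not carry through.

Your edits will be concentrated in cells that the vector has infected, and shoot formation is the growth step. If infection hampers it, multiplying 50 by 60% to get 30 will be too optimistic, and you could discard the source plants before discovering the shortfall.

In ordinary tobacco, the edited share of regenerants is about half the leaf frequency, apparently because uninfected cells have the advantage in culture. Borrowing that ratio gives about 15 edited shoots, with fewer complete knockouts. For N. rustica this is only a suspicion. Genotype the first twenty or so shoots at every target copy, and keep the source plants until you know your own ratio.

Your graft follows the better arrangement for tobacco, where inoculating a healed scion gives the rootstock about triple the editing obtained the other way up. Since your host differs, include a few reversed grafts and culture whichever leaves score higher. For now, budget on 30% edited shoots, and start about 120 if you need 30 edited plants with a margin.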